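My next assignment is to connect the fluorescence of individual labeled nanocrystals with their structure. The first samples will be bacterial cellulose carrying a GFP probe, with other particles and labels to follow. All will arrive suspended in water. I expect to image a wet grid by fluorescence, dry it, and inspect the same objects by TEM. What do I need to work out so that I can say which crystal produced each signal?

The step that matters most is the drying between my two images. GFP-labeled bacterial cellulose nanocrystals deposited from water move at that stage, and they tend to end up in clumps. I could return to exactly the right coordinates and be looking at the wrong crystal. My first instinct is to dry them onto the grid before taking either picture, but their fluorescence falls steeply if I do that.

Depositing them in 1% gelatin gives less clumping and lets me find the same crystals again. Another anchoring method might serve equally well, but this one works, so here is my procedure.

1. I will bring the labeled crystals to 0.002 mg/mL and mix them 1:1 by mass with 2% food-grade gelatin.
2. I will hold the mixture at 45 °C for 15 minutes, then let it reach room temperature.
3. I will pipette 5 µL onto a finder grid, give it 2 minutes to settle, and blot.
4. Before it dries, I will map spots in the openings, away from the background that the bars produce.
5. I will dry the grid and revisit those positions by TEM.

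The gelatin contributes no noticeable fluorescence, and the crystals stay bright in the first image and visible in the second. I can expect some spots to correspond to what look like single crystals, though I must inspect each one.

I can't assume that the later samples will share either the problem or the cure. Whenever the particle, label or grid surface changes, I will make two identical finder grids, one with 1% gelatin and one without, from mixtures warmed the same way. I will map about 20 spots on each, dry them, and count how many are still in position and unclumped.

Those samples will get gelatin if it wins that comparison with usable contrast. The bacterial cellulose goes into gelatin from the first grid.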